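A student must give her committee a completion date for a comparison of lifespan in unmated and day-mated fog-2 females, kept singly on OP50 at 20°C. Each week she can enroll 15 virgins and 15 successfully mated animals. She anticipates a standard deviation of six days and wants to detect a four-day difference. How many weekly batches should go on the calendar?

The schedule follows from how quickly age-related deaths accumulate. At 80% power and two-sided 5% significance, each group needs about 16 × (6/4)² = 36. If almost every worm counted, three batches would suffice.

Consider, though, what becomes of a batch. Of 15 virgins, around eight can be expected to rupture through the vulva, while usually none dries on the wall. Of 15 mated females, hardly any will rupture, but seven or eight will die from internally hatched young, since even a day's sperm sustains reproduction as egg laying deteriorates. That leaves 40–45% on each side.

It follows that batches = required deaths / (batch size × retention) = 36 / (15 × 0.40) = 6. She should schedule six batches, plus a full lifespan after the last begins.

Reports from different labs are mixed, so she should test that yield in a lifelong pilot, recording when and why each worm is lost. Because the groups lose different animals, her final comparison should also be repeated with rupture and hatching included as deaths.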